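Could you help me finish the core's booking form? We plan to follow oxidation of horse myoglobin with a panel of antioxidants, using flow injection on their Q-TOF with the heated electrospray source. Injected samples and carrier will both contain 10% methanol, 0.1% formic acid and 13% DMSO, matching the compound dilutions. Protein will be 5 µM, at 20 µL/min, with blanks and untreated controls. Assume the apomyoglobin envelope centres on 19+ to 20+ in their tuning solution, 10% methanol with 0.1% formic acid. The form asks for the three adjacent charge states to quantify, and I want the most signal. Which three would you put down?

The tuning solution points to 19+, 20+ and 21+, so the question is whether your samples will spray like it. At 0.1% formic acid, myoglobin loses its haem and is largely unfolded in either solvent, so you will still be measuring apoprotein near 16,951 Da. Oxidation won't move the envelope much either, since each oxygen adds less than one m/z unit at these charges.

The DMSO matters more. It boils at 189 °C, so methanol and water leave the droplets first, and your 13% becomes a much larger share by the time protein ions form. That makes the tuning envelope an unsafe guide, but does it tell us which way the charge will move? Lingering DMSO could raise charge by opening a protein, although yours is largely open already, or lower it by taking protons or changing the chain's shape. General principles won't settle the balance. What is known comes from a small amount of experimental evidence, in which DMSO at around your level tends to reduce charge by roughly 10–15% in a heated source, even after acid unfolding. Labs do not all see the same thing, and the mechanism is unsettled.

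Applied to your 19+ to 20+ envelope, that gives a centre near 17+, so the risk is that the usual windows will sit on a fading shoulder. I would enter 16+, 17+ and 18+, at about m/z 1060, 998 and 943, with room for the oxygen adducts. Before the panel runs, have the core record the whole envelope of an untreated control in your exact solvent at the final source settings, and keep whichever three adjacent states give the greatest summed intensity.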